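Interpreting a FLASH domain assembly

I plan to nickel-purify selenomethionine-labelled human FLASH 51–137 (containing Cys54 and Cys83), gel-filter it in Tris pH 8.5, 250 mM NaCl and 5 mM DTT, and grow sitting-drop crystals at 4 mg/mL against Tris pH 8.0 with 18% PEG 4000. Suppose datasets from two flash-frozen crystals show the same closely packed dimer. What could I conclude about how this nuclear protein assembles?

The first thing I would weigh is whether the cysteines could create the dimer. DTT oxidizes in air over hours to days at this pH, especially with trace nickel, and your reservoir contains none, so the drops may not stay reducing. A disulfide could then form that would be unlikely in the nucleus. To overturn the interpretation, though, that bond would have to hold together chains that otherwise barely associate. Close packing over an extended hydrophobic surface is hard to explain that way, and this region of FLASH has coiled-coil character. If a disulfide appears within such an interface, it more likely formed because the helices were already paired. Inspect Cys54 and Cys83, where ordered, for sulfur atoms about 2 Å apart, using early frames because X-rays can break disulfides.

The second possibility is a lattice contact. Two crystals from one condition will usually share their packing, so their agreement adds little on this point, and your roughly 0.4 mM protein can support weak associations. The interface itself is better evidence. Incidental contacts typically bury a few hundred square ångströms per chain, whereas a long coiled coil buries well over a thousand, with regular knobs-into-holes packing. A closely packed dimer of that kind is unlikely to be accidental.

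You could reasonably conclude that FLASH 51–137 forms a homodimer, most likely a coiled coil, and that this region probably mediates self-association of the protein. The selenium positions will help establish the register and orientation of the chains. A mass measurement by multi-angle light scattering in fresh reductant would confirm the solution state, since an elongated protein elutes misleadingly early on gel filtration. A cysteine-substituted variant is worth making if you see a bridge. The structure would leave open the stoichiometry of full-length FLASH with its partners in the nucleus.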